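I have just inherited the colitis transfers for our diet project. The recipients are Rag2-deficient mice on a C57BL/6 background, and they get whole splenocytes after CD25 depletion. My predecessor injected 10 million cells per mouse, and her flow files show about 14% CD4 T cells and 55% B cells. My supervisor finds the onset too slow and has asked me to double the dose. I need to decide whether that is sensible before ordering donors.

I know that more of this mixture can protect mice once conventional CD4 cells reach about 6 million, because B cells and leftover CD25−Foxp3+ cells then help restore regulation. But I am starting from only 10 million splenocytes. Doubling gives 20 million × 0.14 = 2.8 million CD4 cells, right at the standard disease-producing dose. I will double it as asked, check the composition on the day, and keep a few mice on the old dose for comparison, with routine weighing and colon histology around day 28.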